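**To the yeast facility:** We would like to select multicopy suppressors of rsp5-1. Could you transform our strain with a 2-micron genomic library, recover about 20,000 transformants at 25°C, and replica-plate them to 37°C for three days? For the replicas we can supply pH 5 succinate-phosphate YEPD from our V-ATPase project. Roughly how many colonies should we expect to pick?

**Reply:** Your selection depends on the parent failing to grow, but uses plates designed for a different mutant. A temperature that stops a conditional strain on one medium may let it grow on another, leaving nothing to select against.

With these plates, expect nearly every replica to grow, whatever plasmid it carries. Real suppressors would be lost among thousands of false ones.

YEPD buffered to pH 5 itself lets rsp5-1 grow at 37°C, as it does glc7-12. Nobody knows why. These alleles give very poor growth there when combined with a vma deletion, but you are screening the single mutant. We suggest unbuffered YEPD for the replicas. First we will spot wild type and your empty-vector strain on both media at 25°C and 37°C, and proceed once the mutant fails on the warm unbuffered plate while wild type grows.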